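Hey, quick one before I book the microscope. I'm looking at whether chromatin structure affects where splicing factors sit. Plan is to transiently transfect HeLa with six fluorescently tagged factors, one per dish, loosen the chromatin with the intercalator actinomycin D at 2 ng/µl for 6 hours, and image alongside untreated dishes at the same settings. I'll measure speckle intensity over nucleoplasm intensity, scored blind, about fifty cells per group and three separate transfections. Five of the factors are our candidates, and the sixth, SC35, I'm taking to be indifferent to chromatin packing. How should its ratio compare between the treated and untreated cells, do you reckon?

Let's follow what goes into the dish. The transfection reagent and tag can stress cells or alter SC35 levels, but both groups share those, and moderate expressers should behave reasonably. The solvent should do little at around 0.1% or below, provided we match it in the controls.

Then we add actinomycin D. Our 2 ng/µl is 2 µg/ml, or about 1.6 µM. Besides distorting DNA, it blocks elongating RNA polymerases. Tens of nanograms per millilitre mainly stop polymerase I, but at our dose polymerase II is strongly inhibited too, and we hold it there for six hours.

What does SC35 do then? Normally it exchanges between speckles and nascent transcripts throughout the nucleoplasm. We remove those transcripts, so it collects in speckles, which become larger, rounder and brighter. Our numerator rises while our denominator falls. For this to be negligible, most transcription would have to continue, which is very unlikely here. SC35 can be completely indifferent to chromatin packing and still respond strongly.

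Could we escape by swapping in trichostatin A? It relaxes chromatin through histone acetylation, and it does alter transcription, but it is unlikely to cause anything like this global shutdown. It can, however, boost plasmid expression, so we would need to compare cells at matched brightness.

So we should expect the SC35 ratio to be clearly higher in treated cells. It won't serve as an unchanged control, and similar shifts in our five candidates won't demonstrate a chromatin effect. Before booking, we should make trichostatin A the chromatin treatment, confirm histone acetylation, and check ongoing transcription with a short ethynyl uridine pulse. We should also include a non-intercalating transcription inhibitor, such as DRB or triptolide, which will probably reproduce the actinomycin result. We set exposures on those brighter speckles to avoid saturation, and use SC35 as our positive control for transcriptional arrest.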